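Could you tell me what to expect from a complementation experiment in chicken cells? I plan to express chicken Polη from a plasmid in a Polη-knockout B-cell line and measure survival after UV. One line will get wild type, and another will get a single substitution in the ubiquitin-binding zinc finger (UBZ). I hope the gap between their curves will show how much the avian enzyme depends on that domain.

The gap could overstate that dependence. In Polη-deficient human fibroblasts expressing Polη ectopically, a UBZ point mutant can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation lacking the domain. In chicken cells, treat this as a risk to check.

Use an alignment to design a counterpart of human residues 1–511, and append a nuclear localization signal. Compare survival and chromatin fractions across constructs, matching expression and targeting. If only the truncation rescues, call the requirement construct-dependent, since removing the tail brings its own confounds.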